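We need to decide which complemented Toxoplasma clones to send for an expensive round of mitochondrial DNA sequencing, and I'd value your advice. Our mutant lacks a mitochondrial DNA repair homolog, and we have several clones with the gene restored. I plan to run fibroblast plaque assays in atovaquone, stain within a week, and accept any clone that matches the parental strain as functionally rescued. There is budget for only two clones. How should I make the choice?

A one-week reading could pass every clone as rescued, including those in which the restored gene does nothing. An RH-derived mutant lacking TgMSH1 matches its parent at days 5–7, because both leave empty wells. By day 12 in 3 μM atovaquone, they stand at roughly two-thirds and one-sixth survival. Your lines could well follow that schedule, so confirm it with the mutant and parent before running the whole panel.

1. Infect confluent fibroblasts in 12-well plates with 500 parasites per well. Include the parent, the uncomplemented mutant and every clone, with replicates and spares.

2. Allow 4–5 hours for invasion, then change to 1.5, 2.0, 2.5 or 3 μM atovaquone or matched solvent. Leave it on until fixation.

3. Keep solvent wells on separate plates as a precaution against merging, and fix them while countable.

4. On days 5–7, inspect spare treated wells at high magnification. Plaque-free monolayers can contain clusters of healthy-looking vacuoles.

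5. If treated wells are empty, keep incubating and fix all strains together at about day 12. This step matters most.

6. Use 100% methanol and crystal violet, count plaques, and calculate 100 × plaques in drug / plaques in solvent for each line. Record both fixation times.

7. Retest survivors from an unfixed well to check that resistant variants have not taken over and distorted the comparison.

Do late plaques come from parasites creeping along under the drug, or from parasites waking as it decays? I favour the first. Before describing it that way, compare a single dose with regularly refreshed drug and with refeeding of equally aged drug medium. Plaques only without fresh drug would point to decay.

Don't demand zero plaques from a rescued clone, since even a sensitive parent makes some late ones. Provided the mutant clearly outsurvives the parent at day 12, sequence two clones whose survival has returned to the parental level.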